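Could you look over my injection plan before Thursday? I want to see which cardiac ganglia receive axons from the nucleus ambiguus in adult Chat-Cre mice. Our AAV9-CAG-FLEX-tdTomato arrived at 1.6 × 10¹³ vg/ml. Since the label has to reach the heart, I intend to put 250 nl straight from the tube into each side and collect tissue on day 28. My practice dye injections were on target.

Dilute it first. AAV in the ventrolateral medulla reportedly can cause sudden toxicity two to three weeks after surgery, before your collection date. Mix 1 µl with 9 µl of cold sterile PBS, giving 1.6 × 10¹² vg/ml. On the right side only, inject 50 nl at each of three sites about 300 µm apart rostrocaudally. With immunostaining, this dose can still reveal axons in sections of cardiac ganglia. No safe threshold is established, so take a few mice through all 28 days first, checking weight, breathing and activity daily against preset humane endpoints.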